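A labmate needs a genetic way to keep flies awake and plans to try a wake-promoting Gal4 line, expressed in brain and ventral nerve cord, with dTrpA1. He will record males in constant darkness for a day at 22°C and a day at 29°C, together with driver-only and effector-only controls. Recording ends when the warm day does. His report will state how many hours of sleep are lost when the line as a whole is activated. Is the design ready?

The design answers his question. A driver with cord expression needs more work when someone reads a sleep change after activation as homeostasis and credits it to brain neurons. In males in constant darkness, a sleep-promoting line is known whose later sleep drop is eliminated by tsh-Gal80, a suppressor of cord expression, while its sleep induction survives. Parental controls cannot detect that the two phases rely on different cells.

Here the recording stops with the heat, so there is no later phase to interpret. He also makes his claim about the entire line. Whichever labelled cells keep the flies awake, the hours lost are the quantity he wants, and adding Gal80 would measure a different set of cells from the one he intends to use.

He should subtract each fly's baseline sleep from its sleep at 29°C and compare that change with both parental groups, which account for warming and for each transgene alone. I would approve the run with the three genotypes he has listed.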